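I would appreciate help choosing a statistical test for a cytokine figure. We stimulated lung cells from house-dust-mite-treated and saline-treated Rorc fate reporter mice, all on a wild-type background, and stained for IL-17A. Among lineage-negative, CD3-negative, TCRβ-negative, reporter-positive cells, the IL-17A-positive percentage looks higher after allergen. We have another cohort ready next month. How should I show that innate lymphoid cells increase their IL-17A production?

Activated αβ T cells in these mice carry the reporter and can lose surface CD3 and TCRβ while keeping CD5. They may form roughly 40–80% of your gate, so the extra IL-17A could be theirs. Settle that before testing anything.

Stain the next cohort for CD5 on a dedicated channel. Within your existing live, single, CD45-positive gating sequence, set the CD5 threshold using a fluorescence-minus-one control and each sample's T cells. Measure the positive fraction, f, in every lung, because the range above is provisional and allergen could shift it.

ILC frequency is the apparent frequency multiplied by (1 − f). That multiplication cannot repair a cytokine percentage, since the two populations may respond differently. Measure IL-17A directly within the CD5-negative cells, then compare groups with one value per mouse, using Welch's t-test if the distributions allow.

Put the CD5 plots in the figure. Describe your current data by their markers, noting that many events may be T cells. Trac and Trdc qPCR on both sorted fractions can help check identity.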